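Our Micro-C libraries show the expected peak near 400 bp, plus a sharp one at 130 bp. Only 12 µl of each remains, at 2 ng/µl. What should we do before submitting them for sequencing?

The 130 bp peak is almost certainly adapter dimer, and I would remove it with one 0.8× AMPure XP or SPRIselect cleanup. Dimers cluster very efficiently, especially on patterned flow cells, so they take more than their share of reads. Your 400 bp peak is right for ligated dinucleosomes plus adapters.

You have 24 ng per library, at roughly 7.5 nM, which is enough for a cleanup. If the libraries have distinct indexes, will run together and contain similar proportions of dimer, pool them first to reduce handling losses. Balance the pool on the molarity of the 400 bp peak, using about half of each library so that you have a reserve. If dimer levels vary widely, clean them separately, starting with the least precious.

Bring the sample to 50 µl with 10 mM Tris, pH 8, and add 40 µl of well-mixed, room-temperature beads, since the larger volume keeps the ratio accurate. Bind for 5 to 10 minutes, clear on the magnet, and wash twice with 200 µl of fresh 80% ethanol. Dry briefly, without letting the pellet crack, and elute for 5 minutes in 15 µl of Tris. Use low-binding tubes and keep the supernatant until you have checked recovery.

Expect to recover around 60 to 80% of the real library, or roughly 3 to 4 nM for one cleaned individually, and less if dimer made up much of the mass. Rerun a high-sensitivity trace and quantify by qPCR, aiming for dimer below about 0.5% by molarity. If a clear peak remains, repeat at 0.8×. I would avoid gel extraction at this input because it loses more material.

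If you end up below your facility's minimum, run three or four PCR cycles with P5/P7 primers and clean again. Amplify only after removing the dimer, because PCR favours it. For the next prep, diluting the adapter two- to fivefold should reduce the problem.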